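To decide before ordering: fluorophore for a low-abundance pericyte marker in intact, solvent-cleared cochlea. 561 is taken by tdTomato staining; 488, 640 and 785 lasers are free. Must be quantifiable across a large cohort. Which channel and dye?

I'll use the 640 laser with Alexa Fluor 647. It's bright, holds up well in DBE and sits where autofluorescence is low and the camera is still sensitive. The 488 channel is too autofluorescent for a weak marker, but useful for anatomy.

After one to two weeks in DBE, though, the stria can develop far-red fluorescence that could swamp its pericytes. I'll clear in batches and image within a week, or clear in ethyl cinnamate, which keeps for several weeks, if the marker shows through the extra pigment it leaves.

Alexa Fluor 790 on the 785 laser is a poor fallback, since detection is usually much weaker and it's more prone to that strial background.

I'll order one lot of highly cross-adsorbed secondary for the whole cohort, checking compatibility with the tdTomato antibodies, and start at 1:500, spun down before use. A pilot will include secondary-only and tdTomato-only ears to check background and bleed-through, rescanned over time to confirm the storage limit. If signal is weak, I'll titrate the primary before amplifying, which complicates quantification. For the cohort, I'll fix acquisition settings and balance groups across batches.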